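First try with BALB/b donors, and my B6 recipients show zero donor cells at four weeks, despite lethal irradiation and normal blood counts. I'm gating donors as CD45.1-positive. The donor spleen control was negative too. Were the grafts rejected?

Probably not. BALB/b mice carry CD45.2, just like ordinary B6, so a CD45.1 antibody won't see your donor cells. That explains the negative donor spleen too. Normal counts four weeks after lethal irradiation are encouraging, although host recovery can also produce them, so you still need a marker that separates the strains. H-2 staining won't help, because both are H-2b.

Keep the mice, and do the following:

1. Order an antibody to Ly9.1 (CD229.1), which is present on BALB-background lymphocytes and absent from B6. Test it on untransplanted BALB/b cells, B6 cells and a 50:50 mixture before bleeding the cohort.
2. Take about 50 microlitres of blood, lyse the red cells, block Fc receptors and stain for Ly9.1, CD45, CD19, CD3 and CD11b, with a viability dye.
3. Read each lineage separately. B cells should be overwhelmingly donor by now, whereas T cells often remain mixed because some host cells survive irradiation. Ly9.1 is weaker on myeloid cells, so judge those against your donor control.
4. Repeat at eight weeks, when T cell reconstitution is further along.

If your recipients happen to be CD45.1 congenic, you may already have the answer, because host cells would be the positive ones and their absence would suggest full engraftment. Just confirm that the antibody stains an untransplanted recipient. If Ly9.1 proves awkward, use quantitative strain-specific SNP or microsatellite typing on blood DNA, with known mixtures as standards.

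Only if a validated assay shows mostly host cells would I pursue rejection or inadequate conditioning. In that case, verify the delivered dose, usually 10 to 11 Gy in two fractions for B6, and give 10 million viable marrow cells next time.

For future cohorts, CD45.1 B6 recipients make this easy if your model allows them. Stain for both alleles and count donors as CD45.2-positive and CD45.1-negative, so that a failed stain can't pass for a failed graft.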